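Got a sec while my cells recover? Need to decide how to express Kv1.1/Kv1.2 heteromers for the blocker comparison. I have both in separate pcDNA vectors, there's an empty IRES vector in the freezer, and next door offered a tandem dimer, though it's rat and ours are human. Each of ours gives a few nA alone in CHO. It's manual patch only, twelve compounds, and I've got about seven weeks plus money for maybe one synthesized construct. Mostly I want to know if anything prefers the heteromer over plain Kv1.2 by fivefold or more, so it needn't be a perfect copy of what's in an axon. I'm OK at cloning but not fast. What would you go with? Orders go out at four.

I'd order a human Kv1.1/Kv1.2 tandem today, delivered in pcDNA and sequence verified, copying next door's linker and subunit order. It constrains the ratio and spares you cloning. Cotransfection and IRES both give mixtures that could hide a fivefold preference. Confirm delivery within three weeks, since it's about 3 kb, and have the codons varied to reduce repeats.

Meanwhile, run the compounds on human Kv1.2 and borrow the rat tandem to establish your protocol. Check each tandem with external TEA, which should block it considerably more than Kv1.2 alone.

If delivery would exceed four weeks, screen the rat tandem against rat Kv1.2, if they have it, then confirm hits with your human pair cotransfected.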